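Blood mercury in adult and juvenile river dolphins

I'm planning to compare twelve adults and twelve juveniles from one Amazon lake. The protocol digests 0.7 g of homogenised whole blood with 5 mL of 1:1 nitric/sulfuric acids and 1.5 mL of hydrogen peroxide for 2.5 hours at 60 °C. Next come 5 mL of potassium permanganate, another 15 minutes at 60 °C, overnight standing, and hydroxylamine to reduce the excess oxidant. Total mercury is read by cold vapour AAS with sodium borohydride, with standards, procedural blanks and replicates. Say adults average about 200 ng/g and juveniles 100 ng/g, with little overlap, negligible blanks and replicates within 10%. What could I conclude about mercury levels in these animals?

Most mercury in dolphin blood should be methylmercury bound to protein thiols, so I first wonder whether digestion at 60 °C releases it and converts it to inorganic mercury. Clean blanks and tight replicates would not reveal a consistent shortfall. However, this small sample gets hours in strong acids and peroxide, followed by permanganate overnight, which is a suitable oxidising sequence. Leftover peroxide consumes permanganate, so I would check that the purple colour persists until the hydroxylamine goes in. The mild, oxidising conditions also limit mercury loss by evaporation.

Could incomplete recovery or matrix suppression still create the difference? Juvenile blood would have to give only half the response of adult blood for the same mercury content. With the same tissue, species and dominant form of mercury, I see no reason for that. A shared shortfall would lower both means and preserve the ratio. A certified blood material or methylmercury spike would support the absolute values.

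I also think about red cells, which carry most of the methylmercury. Adults could have a higher haematocrit and therefore more mercury per gram of whole blood. But it would need to be nearly double to explain this result, whereas I would expect an age difference of roughly ten or twenty percent at most.

So I would conclude that adults sampled in this lake have about twice the total blood mercury of juveniles, around 200 versus 100 ng/g wet weight, a difference well beyond the analytical scatter. Blood mainly reflects intake over recent weeks to months, together with exchange with tissues, so the result fits adults eating larger or more predatory fish, accumulation with age, or growth dilution in juveniles. These measurements would establish the difference without identifying its cause or showing harm.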